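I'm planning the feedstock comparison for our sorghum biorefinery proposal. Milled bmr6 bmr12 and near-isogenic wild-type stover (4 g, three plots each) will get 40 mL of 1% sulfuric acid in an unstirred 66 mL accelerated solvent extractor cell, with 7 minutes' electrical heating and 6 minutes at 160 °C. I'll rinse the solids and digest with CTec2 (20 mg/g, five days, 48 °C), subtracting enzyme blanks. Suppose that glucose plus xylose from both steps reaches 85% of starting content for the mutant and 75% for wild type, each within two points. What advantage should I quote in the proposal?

Dilute acid hydrolyses most of the xylan and opens the wall, and CTec2 then digests the cellulose it can reach. Lignin blocks that access and binds enzyme. The bmr6 and bmr12 mutations reduce and alter lignin, so better conversion is what I'd expect.

Could the small, unstirred cell be creating the gap? It would have to favour one genotype, yet both get the same acid loading and heating, and milled stover in ten volumes of liquid should be well wetted. The lignin difference also goes with the stover into any reactor. Steam heating and higher solids could shift both yields and the exact margin, but I see no reason to treat the advantage as an equipment artefact. Even at the worst ends of your ranges, six points remain.

Quote an advantage of about 10 percentage points in combined glucose and xylose yield, 85% versus 75%, after bench-scale dilute-acid pretreatment and enzymatic digestion. That is about 13% more sugar released per unit of starting glucose and xylose.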